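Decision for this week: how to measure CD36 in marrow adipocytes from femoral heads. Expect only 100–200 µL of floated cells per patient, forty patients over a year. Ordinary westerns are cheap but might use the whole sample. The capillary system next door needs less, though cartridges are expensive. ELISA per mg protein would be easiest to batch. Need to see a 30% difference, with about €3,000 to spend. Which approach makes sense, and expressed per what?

I'd use ordinary westerns with fluorescent detection, expressing CD36 per total lane protein relative to a pooled reference. I may recover only tens of micrograms per patient, but CD36 is abundant in adipocytes, so 2 to 5 µg per lane could be enough.

1. I'll pilot three or four samples, measuring yield and running 1 to 10 µg to find the linear range. Glycosylated CD36 should run near 88 kDa, and I'll check the antibody against positive and negative lysates. I want replicate variation below about 15%.
2. I'll wash the cells three times in warm, BSA-free buffer, since albumin and blood proteins would distort any per-protein result. I'll leave BSA out of any digestion too, because it can persist through washes and make CD36 per total protein read low. Marrow cell yield without it is uncertain, so I'll split one pilot sample to check. Platelets and macrophages also carry CD36, so the pilot needs CD41 and CD45 checks.
3. Before lysis, I'll record packed cell volume and photograph a drop for cell diameters. That allows a secondary estimate per cell, which matters if adipocyte size differs between groups.
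4. I'll lyse in a small volume at 2% SDS, remove the fat, quantify by BCA and freeze aliquots at −80°C. Forty patients in duplicate will take about eight 15-well gels, with groups mixed and the reference on each. I'll allow roughly €1,500 and reserve the rest.

If the pilot shows I can't get duplicate lanes, I'll switch to the capillary system, which needs around 1 µg or less per well. Duplicates would take about four 25-capillary runs plus optimisation, so I'll get a quote this week. ELISA only wins if a kit passes dilution linearity and spike recovery in these fatty lysates, using a compatible lysis buffer. It also wouldn't reveal albumin inflating the denominator.

Patient variation is probably the real limit. Assuming two groups of twenty, I have about 80% power for a 30% difference only if the overall standard deviation is about a third of the mean or less, so I'll commit to one primary comparison now.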